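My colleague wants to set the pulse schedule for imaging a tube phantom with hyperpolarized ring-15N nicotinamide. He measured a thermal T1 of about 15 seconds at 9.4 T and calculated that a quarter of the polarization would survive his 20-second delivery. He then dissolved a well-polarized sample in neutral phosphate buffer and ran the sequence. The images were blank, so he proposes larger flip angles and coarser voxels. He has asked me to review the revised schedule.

Budgeting signal from the high-field T1 is standard practice, but it overlooks the low fields along the route. There, neutral nicotinamide has a ring T1 indirectly estimated at roughly 2.5 s. Survival follows exp(−t/T1), leaving under 0.1% after 20 s, which no pulse schedule can recover.

The decisive change is to deliver it at pH 12–13. A pKa of 3.35 makes this seem excessive, yet the lifetime lengthens over many further pH units. Proton exchange may be responsible, though that is unproven. I would proceed as follows.

1. Keep the concentrate free of base to prevent hydrolysis in storage. A trehalose glass with 29 mM trityl and 0.5 mM gadolinium is suitable.
2. Combine 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH in ordinary water, and adjust to pH 13. D2O would not have saved his neutral run, and in base it can diminish both lifetime and polarization.
3. Verify pH 12–13 after dissolution, then carry the liquid over without any protective additive or magnet.
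4. Leave the phantom alkaline. If neutrality is essential, mix in pretitrated acid thoroughly at the magnet just before scanning, accepting that most of the signal may be lost.
5. Record a decay near 300 ppm, expecting a T1 of about half a minute. Correct the observed time using 1/T1 = 1/T1obs + ln(cos α)/TR, for flip angle α and repetition time TR. If T1 is short despite the right pH, try more solvent.
6. Quantify polarization against a thermal spectrum, counting the nicotinate that accumulates about 1.8 ppm upfield.
7. Build the imaging schedule from that measured polarization and T1.

This advice rests on few runs with one polarizer, and experience elsewhere is mixed. He should compare arrival signals at pH 7, 9 and 13 before booking more imaging time.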